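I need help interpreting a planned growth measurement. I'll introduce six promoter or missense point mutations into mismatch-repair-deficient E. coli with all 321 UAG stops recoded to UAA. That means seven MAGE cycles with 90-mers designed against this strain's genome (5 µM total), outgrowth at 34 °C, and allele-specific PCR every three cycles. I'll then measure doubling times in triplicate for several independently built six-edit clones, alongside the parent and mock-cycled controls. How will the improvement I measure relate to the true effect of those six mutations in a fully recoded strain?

Let's follow the genome from the oligos to the growth curve. Could we lose some recoding on the way in? A 90-mer copied from wild-type sequence could restore a UAG if it overlapped a recoded stop, but ours match the recoded strain, so that route is closed.

During outgrowth, TAA can mutate to TAG, and mismatch repair deficiency favours such transitions. If we allow roughly 10⁻⁸ to 10⁻⁷ per site per generation, 321 sites and about 100 generations, we expect at most a few reversions per thousand clones. Even then, 320 stops remain recoded. To distort our result, a reversion would need a substantial growth effect and would have to recur across independent builds, which is very unlikely.

Next we pick colonies. PCR lets us leave partly edited cells behind, provided we confirm all six sites in purified final clones, but it cannot see mutations elsewhere. Each clone will probably carry several, perhaps tens, and outgrowth can favour helpful ones. Our mock-cycled controls experience that same mutation and selection, while independent builds carry different passengers. We therefore see the general effect of cycling in mock versus parent, and the passengers as scatter among clones.

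So we should expect the measured improvement to be a fair estimate of the six mutations' combined effect in the fully recoded background, under these growth conditions. We take the reduction in doubling time relative to the mock-cycled controls, with uncertainty calculated across independent clones. No correction for lost recoding is needed, though the number won't tell us each edit's share.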